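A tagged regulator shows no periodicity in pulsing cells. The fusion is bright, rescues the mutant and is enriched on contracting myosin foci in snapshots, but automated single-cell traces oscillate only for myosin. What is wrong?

Most likely the measurement is hiding the pulses. A regulator that moves onto foci from elsewhere in the imaged plane, as myosin phosphatase does basally in fly follicle cells, can leave the whole-cell mean unchanged. In order of likelihood, I'd check these:

1. Averaging cancels local gains against losses, even with junctions trimmed away. Track small regions on foci using only the myosin channel, measure the regulator there, and average traces aligned to myosin peaks. Local pulses with a flat whole-cell mean suggest redistribution. A two-colour kymograph is the quickest preview.
2. A bright cytoplasmic or junctional pool swamps the signal. Use only cortical planes, exclude junctions and check for saturation.
3. Recruitment is too brief for your sampling. Try frames every one to two seconds.

If enrichment appears, compare it with a membrane marker, since contraction concentrates proteins passively, and exclude bleed-through with myosin-only cells. If local traces stay flat, the regulator may mark stable sites where myosin repeatedly assembles.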